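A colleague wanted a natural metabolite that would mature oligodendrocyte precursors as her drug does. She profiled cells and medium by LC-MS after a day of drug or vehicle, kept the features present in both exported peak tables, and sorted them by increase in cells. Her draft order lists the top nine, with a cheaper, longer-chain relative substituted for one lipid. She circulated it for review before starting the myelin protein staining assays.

The order should wait, because nothing yet ties these changes to maturation. She needs a related drug that reaches the target but leaves the precursors immature. A small targeted run should profile cells and medium from that comparator, her drug, vehicle and baseline together.

That run must include the metabolites her filters discarded. A molecule being exported may fall in cells and be too dilute outside for automatic peak picking. Sorting by increase buries it, and requiring presence in both tables deletes it.

After removing medium ingredients and vehicle-shared changes, she should apply ANOVA and Tukey's test. Metabolites moved either way by her drug, relative to both controls, lead if the comparator resembles vehicle. Other differences between the drugs follow, and common responses come last. She should then integrate every candidate's raw medium signal by mass and retention time, without a cutoff. A rise earns promotion, while absence does not disqualify.

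Leading candidates must be bought exactly, since chain length can determine activity. This strategy has little validation, and decreases can reflect reduced synthesis, so dose series measuring maturation and viability remain the test.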